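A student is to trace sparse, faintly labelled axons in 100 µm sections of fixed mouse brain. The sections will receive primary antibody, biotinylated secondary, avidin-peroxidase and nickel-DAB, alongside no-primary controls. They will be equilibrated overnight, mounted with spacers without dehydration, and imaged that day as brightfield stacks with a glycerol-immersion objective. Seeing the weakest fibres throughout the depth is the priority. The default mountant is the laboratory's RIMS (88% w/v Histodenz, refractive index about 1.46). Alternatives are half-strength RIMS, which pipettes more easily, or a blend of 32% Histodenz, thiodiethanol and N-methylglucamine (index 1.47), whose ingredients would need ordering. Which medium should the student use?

By the end of staining, a faint axon is a thin thread of nickel-DAB polymer lying under as much as 100 µm of tissue. To be seen, it has to survive the night in mountant and then cast a small absorption signal that scattering and blur do not swamp.

What could happen to it overnight? The deposit is insoluble and no longer depends on antibody binding or peroxidase activity. Histodenz is non-ionic, its iodine is covalently bound, and RIMS is ordinarily buffered near neutrality, so there is no evident route to dissolving or bleaching the product. Slow fading or drying during storage hardly matters when imaging follows on the day of mounting.

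Does the medium reach the middle? Full-strength RIMS is viscous, but a small solute has only about 50 µm to travel from either face, for which overnight is ample. On the slide, the spacers prevent crushing, and skipping dehydration avoids the severe collapse in thickness that would distort the fibre's path.

Next comes the light. An index of 1.46 is close to what a glycerol objective is designed for, and it reduces scattering within the tissue, so a deep fibre should stay reasonably sharp. Could clearing make the fibre itself vanish? Its contrast comes from absorption, which index matching preserves while suppressing the distracting outlines of unstained structures. The no-primary sections already cover background from endogenous peroxidase or biotin.

In half-strength RIMS, the same light would cross a medium with an index near 1.40. Scattering and spherical aberration would increase, and the weakest, deepest axons would suffer first. That is a poor trade for easier pipetting.

The blend raises the index by only 0.01, which is unlikely to make a visible difference at this thickness. It also means waiting for an order and soaking the deposit in an alkaline amine and thiodiethanol, adding chemical uncertainty with no particular problem to solve.

The student should use the laboratory's full-strength RIMS and proceed as planned.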